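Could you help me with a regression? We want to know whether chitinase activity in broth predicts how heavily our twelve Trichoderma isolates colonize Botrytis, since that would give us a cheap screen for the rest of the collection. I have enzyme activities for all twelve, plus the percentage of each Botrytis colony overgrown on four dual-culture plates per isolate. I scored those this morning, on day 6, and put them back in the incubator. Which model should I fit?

Replace your response variable first. Percent overgrowth overlooks thick or buried Trichoderma, so you could reject a useful screen.

Today, harvest each entire Botrytis colony, including the overgrowth and the layer touching the agar, but nothing beyond its border. Weigh, freeze and grind it, then extract DNA from a weighed subsample. Count copies by absolute qPCR with a standard curve and Trichoderma-specific primers for a single-copy target. Multiply copies per reaction by the dilution factor, elution/template volume and harvest/subsample mass. Then regress each isolate's mean log10 copies per colony on its chitinase activity.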